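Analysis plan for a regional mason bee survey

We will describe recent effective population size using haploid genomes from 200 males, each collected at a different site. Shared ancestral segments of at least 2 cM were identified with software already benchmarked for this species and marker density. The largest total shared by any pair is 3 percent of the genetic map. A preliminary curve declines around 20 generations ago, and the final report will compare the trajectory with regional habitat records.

Dismissing this decline as an artifact of close relatives would misread the sample. That problem arises when segments from ancestors less than 1.5 generations ago contribute to an IBDNe dip near generation 20, even with accurate calls. Removing them can greatly reduce the dip in simulations but is difficult in field data, and longer cutoffs retain them while harming older estimates. Immediate relatives, however, typically share a quarter or more of their genomes. Our maximum is 3 percent, so no such pairs are present.

We will therefore run IBDNe as usual on all 200 males, with the 2 cM minimum and no pruning of relatives. Evidence on the artifact is mixed across laboratories, so we will include each pair's shared length divided by map length, allowing readers to check that it does not apply here.

We will report the trajectory with bootstrap confidence intervals and interpret the decline as an estimated fall in effective size if those intervals support it. The habitat comparison will proceed as planned and provide independent evidence on timing.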